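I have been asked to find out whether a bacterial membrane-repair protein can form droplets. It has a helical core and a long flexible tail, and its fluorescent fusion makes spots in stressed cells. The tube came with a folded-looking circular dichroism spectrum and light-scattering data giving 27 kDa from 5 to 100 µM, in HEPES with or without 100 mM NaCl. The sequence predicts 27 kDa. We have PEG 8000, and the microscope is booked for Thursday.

Can I add crowder to this stock as it is? That can mislead when a protein purifies as stable rings or filaments. Assembly ties up the flexible regions, PEG clumps the intact particles, and subunits capable of condensing get scored as negative. Such a protein needs taking apart first, with just enough urea to keep it dissociated.

Here the measured mass equals that of one chain across my working range, including at the salt level I will use. The subunits are already free. Urea would only weaken any condensation, and an assembly-defective mutant would have no purpose, so I will run the ordinary screen.

I will mix buffered protein with an equal volume of buffered 20% PEG and 200 mM NaCl, covering 5 to 50 µM final protein. Protein without PEG and PEG without protein will be the controls. I will read turbidity at 350 nm after five minutes and image at fifteen, since clumps scatter light too. Spheres will get a fusion test. If I see only aggregates, I will report aggregation under these conditions.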